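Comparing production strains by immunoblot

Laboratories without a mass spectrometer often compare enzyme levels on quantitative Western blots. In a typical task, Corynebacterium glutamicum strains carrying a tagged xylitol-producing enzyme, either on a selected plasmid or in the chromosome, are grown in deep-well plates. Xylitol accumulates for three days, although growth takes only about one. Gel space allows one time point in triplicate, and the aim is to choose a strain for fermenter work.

Blotting exponential cultures is customary and reproducible, but it can miss differences that emerge later. Equally strong early bands may diverge as growth ends, since plasmid expression can decline even under selection. Such divergence may distinguish the better producer.

Use pilot growth curves to schedule each strain's harvest at the beginning of its plateau. Match culture conditions, load equal soluble protein, and rank the bands against purified standards within the linear range. The case for this timing rests on limited clostridial evidence, so confirm the choice with final xylitol titers, which take precedence.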